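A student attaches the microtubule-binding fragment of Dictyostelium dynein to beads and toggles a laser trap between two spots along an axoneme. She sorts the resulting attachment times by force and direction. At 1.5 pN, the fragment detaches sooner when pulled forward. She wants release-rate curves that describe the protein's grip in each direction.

Each lifetime follows a jolt, which may itself create asymmetry, although evidence is limited to one fragment. She should therefore load slowly, sweeping the stage to give 5–6 pN/s from zero force.

Crossing a force interval dF takes time dF/r, where r is the measured loading rate. With a fraction S still bound and release rate k, the fraction breaking is p dF = Sk dF/r, where p is the rupture-force density. Hence k(F) = r(F)p(F)/S(F).

She should calculate this for each direction and overlay her toggling rates. Disagreement makes the asymmetry protocol dependent.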